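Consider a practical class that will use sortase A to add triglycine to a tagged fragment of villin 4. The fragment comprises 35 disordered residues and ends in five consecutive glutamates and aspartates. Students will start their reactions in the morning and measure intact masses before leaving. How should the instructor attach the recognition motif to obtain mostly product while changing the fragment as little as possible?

Place one glycine between the acidic end and the recognition motif. Disorder alone does not ensure rapid ligation: the direct fusion remains unfinished at four hours, probably owing to the adjacent acidity. With the glycine, conversion exceeds 90% within that time. A longer spacer, comprising two repeats of four glycines and a serine, brings completion within 30 minutes. These times apply at room temperature to 50 µM FH8 fusion, 10 µM SrtA7M and 10 mM triglycine in 20 mM PIPES pH 6.8 and 50 mM NaCl. For a full-day class that values minimal change, choose the single glycine.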